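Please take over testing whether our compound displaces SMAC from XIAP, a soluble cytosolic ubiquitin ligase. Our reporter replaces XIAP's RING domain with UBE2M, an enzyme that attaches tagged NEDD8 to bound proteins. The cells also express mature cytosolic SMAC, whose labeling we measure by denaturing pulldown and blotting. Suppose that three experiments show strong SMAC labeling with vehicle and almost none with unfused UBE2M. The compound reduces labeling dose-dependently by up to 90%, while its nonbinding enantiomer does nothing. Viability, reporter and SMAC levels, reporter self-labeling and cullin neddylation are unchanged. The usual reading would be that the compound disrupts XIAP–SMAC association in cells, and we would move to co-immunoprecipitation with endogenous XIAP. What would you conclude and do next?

What I have measured is NEDD8 transfer, and I am treating its loss as a loss of binding. Could SMAC stay bound and simply stop being labeled?

The easiest route would be inhibition of the NEDD8 machinery or of the fused UBE2M. But cullin neddylation and reporter self-labeling are unchanged, so I can drop that. Compounds that bind IAP proteins can trigger their degradation, which I know from the biology of the family, but this reporter lacks its RING and both protein levels hold steady. Viability rules out dying cells. The near absence of labeling with unfused UBE2M argues against random collisions, and the inactive enantiomer makes nonspecific chemistry unlikely.

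The strongest remaining alternative is geometric. I know that SMAC is a dimer that can engage both the BIR2 and BIR3 domains of XIAP. A compound might release one contact and leave SMAC hanging from the other, beyond the enzyme's reach, while self-labeling carries on. None of the controls strictly excludes that. Still, XIAP's domains are joined by flexible linkers and SMAC offers many lysines, so hiding up to 90% of the labeling while retaining the complex seems difficult. Losing one contact should also weaken binding considerably. Displacement explains the dose response and stereoselectivity with fewer assumptions.

Would I need another experiment before moving on? Co-immunoprecipitation already asks whether the proteins remain together, without depending on transfer geometry. Using endogenous XIAP also addresses the possibility that the effect is peculiar to the fusion. If SMAC were merely repositioned and still tightly held, it should come down despite treatment, whereas displacement predicts less SMAC per unit of recovered XIAP. The planned step therefore tests the doubts I have left, and further reporter controls would add little.

I conclude, with good confidence, that the compound disrupts XIAP–SMAC association in cells, as seen through this reporter. I will go ahead with the endogenous XIAP co-immunoprecipitation in cells expressing mature cytosolic SMAC, carrying over the vehicle, compound and enantiomer treatments, and I expect only the active compound to reduce SMAC recovery.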